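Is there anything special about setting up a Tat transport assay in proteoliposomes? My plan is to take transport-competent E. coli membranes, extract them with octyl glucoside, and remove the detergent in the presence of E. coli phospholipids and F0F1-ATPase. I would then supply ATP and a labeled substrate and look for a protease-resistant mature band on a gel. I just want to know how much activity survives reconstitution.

The octyl glucoside step is what stands out. E. coli Tat vesicles rebuilt this way contain too little of the glycolipid MPIase and transport essentially nothing, however good the starting membranes were.

Put purified MPIase back. One route is to combine four parts proteoliposomes with one part MPIase/diacylglycerol liposomes, so that each additive ends up at 5% of final phospholipid. Fuse them with three rounds of freezing, thawing and sonication, and extrude at 0.4 µm. That brings transport back to roughly the modest level of inverted vesicles. Diacylglycerol by itself does not, which makes it a useful negative control.

Your readout also needs changing. In vesicles made from extracts, a substrate such as SufI gets inside with its signal peptide still attached, so looking only for mature protein would hide your success. Run a twin-lysine substrate, a protonophore reaction, vesicles without TatABC and a digest containing detergent alongside your samples. Then measure activity in the supplemented vesicles as all protected substrate above those controls, precursor included.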